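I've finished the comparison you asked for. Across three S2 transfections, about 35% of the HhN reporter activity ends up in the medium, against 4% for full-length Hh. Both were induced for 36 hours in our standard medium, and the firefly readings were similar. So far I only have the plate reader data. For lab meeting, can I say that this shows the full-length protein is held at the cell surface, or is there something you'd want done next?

Not yet. You can say that the fraction of reporter released is about ninefold lower for full-length Hh than for HhN, consistent with retention by its cholesterol anchor. The plate reader can't tell you whether the retained protein is on the surface or inside the cell, for instance as unprocessed precursor in the ER. Cleavage needs cholesterol, which S2 cells can't make and standard medium may undersupply.

I'd first blot the lysates, using leftovers if you have them. A mostly processed band argues against a cleavage problem, whereas substantial precursor could explain at least part of the gap. With Renilla, expect about 56 and 80 kDa respectively. If precursor is prominent, repeat both constructs with and without 1× cholesterol concentrate before and during induction. If cholesterol was limiting, Hh processing and release should rise while HhN release doesn't.

Then test location directly by staining live, unpermeabilised cells at 4 °C with an antibody against Hh or the reporter, washing before you fix. Include HhN and untransfected cells, plus a permeabilised sample to show total protein. A clear surface signal, stronger than with HhN, would support your claim. If the antibody stains poorly, use surface biotinylation and a blot, with tubulin as the intracellular control.

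For lab meeting, show the three transfections as individual points and present surface retention and incomplete processing as the hypotheses you're testing next.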